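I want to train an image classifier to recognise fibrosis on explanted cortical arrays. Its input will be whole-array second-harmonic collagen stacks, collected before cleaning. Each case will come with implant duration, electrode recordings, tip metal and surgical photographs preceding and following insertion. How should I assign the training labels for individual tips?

Your categories would come from a single signal, and a signal with several sources merges them under one name. Targeting microglia through CX3CR1 has this weakness: it also removes macrophages in sensory ganglia, whose effects on pain can be mistaken for microglial ones.

In your stacks, scar shares its collagen signal with native pia, which can be dragged over the tips at explantation. Label by collagen alone and the classifier will learn to overcall fibrosis.

Have annotators trace vessels in the tip-facing view and register them, mirrored, to the pre-insertion photograph. Give matching tissue its own pial label. Check those electrodes' recordings, where large spikes persisting late support displaced pia over failed penetration. Reserve "probably fibrotic" for separate evidence of growth, such as tissue that extends from the base along the shanks and proves highly cellular on an added nuclear stain of promptly fixed specimens, and withhold unresolved tips from training.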